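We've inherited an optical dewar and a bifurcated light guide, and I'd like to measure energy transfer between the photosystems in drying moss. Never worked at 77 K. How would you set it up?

I'd record fluorescence induction simultaneously at 690 nm (PSII) and in the far red (mostly PSI). At 77 K, variable fluorescence comes essentially from PSII, so the accompanying PSI rise reports spillover.

Send shuttered blue LED light, cleaned up with a short-pass filter, down one arm. Split the other arm's output between two photodiodes with 10 nm bandpass filters, or use a spectrometer, blocking blue light in either case. Clamp the common end against a thin layer of shoots in a metal holder, using a quartz rod if the guide isn't rated for cold. Start near 10 µmol photons m⁻² s⁻¹, sampling every 10 ms or faster until the signal plateaus.

Before choosing the PSI filter, measure Fv/Fm (the rise divided by the maximum) every 10 nm from 710 to 780 nm and pick the minimum, where PSII contributes least. That is near 750 nm in flowering plant leaves, but moss may differ.

Dry parallel samples to known water contents under identical lighting, and freeze five per level in darkness, without rewetting. Keep them submerged, with ventilation, eye protection and the dewar unsealed. Each gives only one induction, so align on a spare.

Plot the PSI signal against F690. The slope times maximum F690, divided by the maximum PSI signal, estimates the fraction of PSI emission supplied by PSII, although PSII's own far-red tail still inflates it.

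Practise on hydrated moss first, because dry moss may lose almost all variable fluorescence, making the slope unreliable. For those samples, use emission spectra or, better, borrow time-resolved fluorescence to separate transfer from quenching.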